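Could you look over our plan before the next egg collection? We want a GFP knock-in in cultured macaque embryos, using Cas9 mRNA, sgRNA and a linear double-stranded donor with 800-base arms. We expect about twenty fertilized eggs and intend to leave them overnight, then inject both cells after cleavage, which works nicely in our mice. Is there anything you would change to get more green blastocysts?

The overnight wait stands out, because it takes your macaque embryos past what is probably their best stage. Unlike in mice, expect much poorer knock-in at two cells, and poorer still at four, even with genome activation closer.

1. Examine the eggs from about six hours after sperm injection, and inject those with two pronuclei.
2. Dampen rival end joining with 100 ng/µl CasRx mRNA plus three or four POLQ guides, each at 50 ng/µl.
3. Since monkey timing data are sparse, judge any later schedule against zygotes from the same collection.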